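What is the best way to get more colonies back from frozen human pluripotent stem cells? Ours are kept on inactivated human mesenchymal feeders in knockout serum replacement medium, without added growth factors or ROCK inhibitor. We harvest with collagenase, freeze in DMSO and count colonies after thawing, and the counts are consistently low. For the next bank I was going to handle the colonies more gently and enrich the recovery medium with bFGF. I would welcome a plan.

Concluding that the cells need bigger clumps and more growth factor would probably leave you with another poor bank. In this particular system, single cells frozen after Accutase treatment generally give more colonies than collagenase clumps, perhaps through sheer numbers. Added bFGF lowers their recovery, increasingly so at higher doses.

Take cultures several passages into bFGF-free growth. After a PBS rinse, apply 1 ml of Accutase per well of a six-well plate for roughly nine minutes at 37°C, until colonies loosen readily. Pipette to single cells and dilute with 4 ml of medium. Strain, count, pellet for five minutes at 200 × g, and freeze one well per vial in your DMSO mixture. Recover on new mesenchymal feeders with no bFGF at any stage.

This advice has little replication behind it, so first run your present harvest alongside. Plate triplicates, count undifferentiated alkaline phosphatase-positive colonies around day 12, and divide each mean by the share of a harvested well plated. Recheck karyotype and pluripotency markers too, because abnormal clones can gain from single-cell handling.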